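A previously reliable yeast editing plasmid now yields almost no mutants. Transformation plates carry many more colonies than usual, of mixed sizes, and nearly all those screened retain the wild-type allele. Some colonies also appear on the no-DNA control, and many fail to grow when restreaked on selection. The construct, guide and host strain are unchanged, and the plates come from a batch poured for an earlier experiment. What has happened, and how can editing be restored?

Your selection has most likely failed because the drug in the old plates has lost activity. Growth on the no-DNA control and failure on restreaking both indicate that most colonies never received the plasmid. Real transformants are probably still editing, but are buried among untransformed cells.

There are three possibilities, in order of likelihood:

1. The plates have deteriorated through age, warmth or light. Pour a new batch, store it dark at 4 °C and use it within about a month, or two weeks for Zeocin.

2. The batch was weak from the start. Use a fresh drug aliquot, check the dilution, and add it once the agar has cooled to about 55 °C. Check the medium too, since high salt or low pH weakens Zeocin and hygromycin, and ammonium sulfate interferes with G418.

3. Too many cells were plated. Dense patches let sensitive cells survive marginal selection, so spread 10% and 90% of the transformation on separate plates.

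To confirm it, spot dilutions of the untransformed host and a known resistant strain on old plates, fresh plates and drug-free medium. Within two or three days, host growth on the old batch but not the new one settles the matter. If it grows on both, try a new drug lot and run a kill curve with the host restreaked from frozen stock, which also addresses a contaminated working culture.

You can repeat the transformation on fresh plates alongside that test, with a no-DNA control and, if available, a guide-free plasmid. Expect a clean negative control and a return to your usual colony count. Restreak 8 to 12 colonies on selection before genotyping. Only if these resistant clones are still wild type would I sequence the plasmid and make a new prep.

You may also be able to rescue this experiment. Replica plate onto fresh selection, or patch a few dozen colonies of different sizes, and genotype whatever grows well.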